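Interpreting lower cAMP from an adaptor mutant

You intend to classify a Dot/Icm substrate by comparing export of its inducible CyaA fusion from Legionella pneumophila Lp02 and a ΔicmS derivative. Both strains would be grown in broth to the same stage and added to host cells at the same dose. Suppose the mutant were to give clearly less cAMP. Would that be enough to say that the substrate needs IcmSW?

It would not be enough if the cultures were post-exponential. Levels of the coupling protein DotL fall in stationary ΔicmS cells and remain constant in wild type. However carefully you match such cultures, they differ in both DotL and IcmS. Export of independent effectors appears to suffer as well, by an uncertain amount and probably because DotL runs short, so you risk a false call of dependence.

The main fix is to harvest before DotL declines.

1. Prepare both strains with your fusion, with CyaA-RalF as an independent control, and with CyaA-SdeA as a dependent control. Include a secretion-deficient strain for background.
2. Record growth curves under your own conditions to locate early and late exponential phase.
3. Add IPTG in early exponential phase and induce for 2.5 hours.
4. Collect both strains in late exponential phase, without waiting for motility. Dot/Icm is already active, and the mutant still exports independent effectors normally.
5. Blot equal numbers of bacteria to confirm that each fusion is as abundant in the mutant as in wild type. Unequal expression would distort the comparison.
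6. Infect differentiated U937 cells with equal doses for 1 hour, then extract and measure cAMP.
7. For each fusion, calculate relative export as (mutant cAMP − background) / (wild-type cAMP − background).

Read the controls first, expecting RalF near one and SdeA far lower. Do not substitute a DotL blot for RalF, since the blot shows how much protein remains, whereas RalF shows whether the apparatus is delivering.

If RalF is depressed, classify nothing until you have checked DotL levels, viability and the strain itself. If the controls are as expected, call your substrate independent when it is exported like RalF, and dependent when it is exported poorly, like SdeA.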